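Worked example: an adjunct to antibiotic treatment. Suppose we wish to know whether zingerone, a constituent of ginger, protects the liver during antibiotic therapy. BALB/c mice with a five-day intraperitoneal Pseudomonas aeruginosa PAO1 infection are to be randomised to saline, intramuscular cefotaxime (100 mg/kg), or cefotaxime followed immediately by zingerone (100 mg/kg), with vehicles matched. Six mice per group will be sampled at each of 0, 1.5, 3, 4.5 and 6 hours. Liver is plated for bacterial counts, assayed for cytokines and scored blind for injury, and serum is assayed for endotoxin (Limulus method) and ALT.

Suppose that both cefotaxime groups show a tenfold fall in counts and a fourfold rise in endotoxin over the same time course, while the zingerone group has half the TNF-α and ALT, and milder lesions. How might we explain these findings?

Less liver injury could reflect either a smaller inflammatory challenge or a weaker response to the same challenge. Cefotaxime damages the bacterial wall and promotes endotoxin release, so zingerone could appear anti-inflammatory simply by interfering with that process. To halve TNF-α, however, it would probably have to cut endotoxin exposure by about half or more. Both groups instead show the same tenfold fall in counts and fourfold rise in endotoxin, with matching time courses. Neither reduced nor delayed release fits those observations.

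That argument depends on the Limulus readings being comparable. Serum masks endotoxin relative to standards in water, but this error should be largely shared by two groups with the same infection and antibiotic. What would not automatically cancel is an effect of zingerone or its metabolites, present in only one group. To conceal reduced release, these would have to enhance the assay roughly twofold, offsetting the reduction at successive times while their own concentrations changed. That is improbable in diluted serum, and assay inhibition would imply more endotoxin in the protected mice. Spike recovery in both groups' sera would readily check the point.

The same asymmetry could affect the outcome assays, with zingerone lowering measured ALT or TNF-α. Yet it would have to bias both an enzyme assay and an immunoassay, and this would still leave the milder lesions on blind scoring unexplained.

The best explanation is therefore that zingerone dampens the host's inflammatory response to antibiotic-released endotoxin and so reduces liver injury, without detectably altering bacterial killing or endotoxin release. Reduced TLR4/NF-κB signalling in Kupffer cells is a plausible route, possibly alongside antioxidant protection of hepatocytes, although these measurements do not identify the target. The findings support zingerone as a liver-protective adjunct over the six hours studied.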